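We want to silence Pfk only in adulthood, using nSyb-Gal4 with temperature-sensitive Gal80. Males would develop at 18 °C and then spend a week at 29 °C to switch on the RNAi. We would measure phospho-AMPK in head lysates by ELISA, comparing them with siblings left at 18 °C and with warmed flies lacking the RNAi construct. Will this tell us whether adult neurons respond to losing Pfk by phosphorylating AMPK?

Your design covers genotype and temperature, but only the experimental group will be expressing a hairpin. On westerns of young male heads, nSyb-Gal4 driving a hairpin raises phospho-AMPK roughly two- to threefold even if there is no fly target. Warming your flies switches on hairpin expression and Pfk silencing together, so your comparisons cannot separate them.

The size of that rise with adult-only induction and an ELISA isn't established, but the same control is the place to start. Cross your Gal4/Gal80 stock to a non-targeting hairpin, matching the Pfk line's background where you can. Give these flies the identical temperature shift, assay them on the same plates, and normalize all lysates in the same way.

Compare about six samples of them with six from warmed flies lacking a hairpin to see how large any nonspecific rise is in your setup. Then make the main comparison between warmed Pfk flies and warmed non-targeting flies. Similar values would leave a role for Pfk undecided. Conclude that Pfk matters only if its knockdown reads clearly higher.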